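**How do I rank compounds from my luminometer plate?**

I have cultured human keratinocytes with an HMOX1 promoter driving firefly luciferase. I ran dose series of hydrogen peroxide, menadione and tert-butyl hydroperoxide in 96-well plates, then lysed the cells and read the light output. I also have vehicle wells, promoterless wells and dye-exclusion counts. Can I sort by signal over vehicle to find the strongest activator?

**Best answer:** That ratio could put them in the wrong order. Luciferase, like β-galactosidase, is an enzyme that oxidants can inactivate, and they can also slow its synthesis. Each compound may therefore hide a different share of its own induction. Your controls miss this because living cells can contain dead reporter.

Base the ranking on RT-qPCR from parallel wells in three independent experiments. Measure HMOX1, luciferase and a reference transcript that you confirm is unaffected, including reactions without reverse transcriptase. Subtract reference Ct from target Ct to get ΔCt. With efficiency near 100%, induction is 2^(ΔCt vehicle − ΔCt treated).

I cannot predict which of your doses interfere, so run two checks before relying on the luminometer:

1. Expose lysate from untreated, luciferase-expressing cells to every dose or vehicle for your treatment time. Leave out DTT until the reading, since it can quench oxidants.
2. Dose cells expressing luciferase constitutively, and see whether light falls relative to luciferase mRNA.

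Keep only doses that show no loss beyond replicate variation in both. Don't rescale the others using the lysate result, because exposure inside cells differs.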